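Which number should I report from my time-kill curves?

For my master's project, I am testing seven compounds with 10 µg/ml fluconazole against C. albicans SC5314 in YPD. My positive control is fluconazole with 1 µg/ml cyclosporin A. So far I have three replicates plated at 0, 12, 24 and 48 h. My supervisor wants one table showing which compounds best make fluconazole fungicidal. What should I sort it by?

Most people would sort by kill rate relative to cyclosporin, but a fast fall does not tell you whether the count stays down. Your control itself can be proliferating again at 72 h, while a partner that equalled it at 24 h remains at the detection limit.

Repeat the assay from roughly 10⁵ CFU/ml, sampling at the start and daily through 72 h. Include no-drug and single-drug flasks, and ideally fluconazole with 15 µg/ml brefeldin A to represent durable killing. Wash each sample and plate it without drug, using 100 µl neat plus serial dilutions. Keep those dilutions on the last day, or regrowth may give you an uncountable lawn.

Sort the table by log₁₀(initial CFU ÷ CFU at 72 h), and mark values of three or more as fungicidal. Anything under 10 CFU/ml ties for first place, though it may not be sterile. Add columns for 24 h kill and the log rise from the minimum, with replicate variation. Support for the cyclosporin rebound is slim, so see whether your own control shows it.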